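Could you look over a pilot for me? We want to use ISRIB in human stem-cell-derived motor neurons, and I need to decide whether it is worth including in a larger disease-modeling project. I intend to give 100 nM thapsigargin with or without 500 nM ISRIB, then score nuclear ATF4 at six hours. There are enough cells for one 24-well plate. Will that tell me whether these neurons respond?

ATF4 can stay high while ISRIB is working. At your doses, cultured embryonic rat cortical neurons regain some protein synthesis yet keep nearly all their ATF4 induction. Results vary by lab, and the pattern isn't established for human motor neurons, so check yours.

Divide the plate among vehicle, thapsigargin, and thapsigargin plus ISRIB. Keep your stain, and measure translation in sister wells, for example by homopropargylglycine labeling. If ISRIB brings back even part of the lost synthesis, count the neurons as responsive, whatever ATF4 does.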